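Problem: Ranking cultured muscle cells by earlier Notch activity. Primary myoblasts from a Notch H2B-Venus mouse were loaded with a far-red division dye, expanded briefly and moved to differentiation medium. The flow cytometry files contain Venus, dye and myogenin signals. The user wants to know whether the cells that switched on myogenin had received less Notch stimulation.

Compare Venus-low percentages across myogenin levels within a single dye peak. Correcting for divisions alone assumes that differentiation leaves the reporter untouched. That is unsafe in B cells, where cells nearer the plasma cell state are more often dim at equal division number, and about half of marginal zone cells start dim despite high expression of the Notch target Hes1. Muscle needs its own validation. If dimness tracks myogenin, measure Hes1 in sorted bright and dim starting cells, then culture them separately to see whether background-subtracted Venus falls faster than twofold per division.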